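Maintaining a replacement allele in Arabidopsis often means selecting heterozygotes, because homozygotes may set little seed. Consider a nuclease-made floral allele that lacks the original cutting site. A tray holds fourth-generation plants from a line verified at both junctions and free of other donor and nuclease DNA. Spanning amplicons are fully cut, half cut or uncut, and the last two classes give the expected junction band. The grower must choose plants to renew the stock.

The grower should keep the half-cut, junction-positive plants. That pattern misleads in primary transformants, where recombined donor may lie elsewhere or an edit may miss the germline, and fully resistant plants with any junction can then be better candidates. This line, however, has already transmitted a verified replacement and carries neither stray donor nor nuclease. Its three digest classes therefore represent original homozygotes, heterozygotes and replacement homozygotes. Confirm that a wild-type control cuts completely, let the heterozygotes self, and expect about half their offspring to be heterozygous again.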